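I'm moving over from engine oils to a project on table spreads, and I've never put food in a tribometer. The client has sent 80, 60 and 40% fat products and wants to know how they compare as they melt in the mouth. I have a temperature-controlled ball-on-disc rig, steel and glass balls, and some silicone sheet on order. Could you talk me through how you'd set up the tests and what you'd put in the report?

I'd run glass on silicone at 37 °C and record friction as each spread melts. Wait for the sheet, because hard contacts give pressures far above those in the mouth.

- Fix 2 to 3 mm silicone flat and start at 1 N, mostly or purely sliding.
- Store the spreads together at 5 °C and apply a consistent layer, about 1 mm. Avoid premelting, which can separate the emulsion.
- Record immediately at about 20 mm/s for two minutes. Skip running in, or you'll miss the melt.
- On separate portions, sweep 1 to 200 mm/s after a fixed warming time. If you repeat the sweep, keep the first and average only same-numbered sweeps across loadings, since shear and warmth may change each spread at a different rate.
- Run three fresh loadings per product in random order, with sunflower oil as a daily reference.
- Change the silicone each run, since it retains fat, and clean the ball with detergent, water and ethanol.

Report friction against time and speed with standard deviations, initial and final friction, time to settle, and full conditions. Photograph any separation, since the 40% spread especially may release water and give erratic traces. Thickeners and emulsifiers also matter, so the ranking needn't follow fat content.

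Add DSC if the client needs melting temperatures, or artificial saliva if afterfeel matters. Claims about mouthfeel itself will need a tasting panel.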